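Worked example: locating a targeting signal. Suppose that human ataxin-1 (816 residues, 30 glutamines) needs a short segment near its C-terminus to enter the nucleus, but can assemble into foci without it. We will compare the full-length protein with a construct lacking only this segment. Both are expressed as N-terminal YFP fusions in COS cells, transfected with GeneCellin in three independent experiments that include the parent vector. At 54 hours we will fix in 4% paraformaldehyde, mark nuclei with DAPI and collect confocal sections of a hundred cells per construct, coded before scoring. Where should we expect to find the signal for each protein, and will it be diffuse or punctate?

Two separate properties determine the pattern: import decides which compartment the protein occupies, and self-assembly decides whether it forms foci there. By the stated assumptions, the deletion removes the first and preserves the second.

One concern is that the mutant might enter the nucleus anyway. Ataxin-1 is roughly 87 kDa and YFP adds about 27 kDa, so even a single fusion molecule diffuses through nuclear pores very poorly, and assembly restricts it further. Some could be enclosed after mitosis or carried in with endogenous ataxin-1, but reversing the pattern would require most of an overexpressed protein to take these routes. A faint nuclear signal in some cells is much more plausible.

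The tag could also influence clustering or location, since ordinary YFP dimerises weakly and could stabilise existing assemblies. To mislead, however, it would have to create the foci itself or override the targeting sequence. YFP has no strong targeting signal, is normally diffuse, and sits at the opposite end from the deleted segment. It is also identical in both constructs, and the parent vector shows its behaviour alone. It may alter the size of foci somewhat, as will expression level at 54 hours, but it is unlikely to change the comparison.

Full-length YFP–ataxin-1 should therefore be predominantly nuclear and punctate, with bright foci inside the DAPI outline over a weaker diffuse nucleoplasmic signal. Thirty glutamines is a normal length, but expansion is not needed for these foci. The deletion construct should be predominantly cytoplasmic and also punctate, with some diffuse cytoplasmic signal and a comparatively dark nucleus. Weakly expressing cells may look more diffuse with either construct, while YFP alone should be diffuse throughout both compartments.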